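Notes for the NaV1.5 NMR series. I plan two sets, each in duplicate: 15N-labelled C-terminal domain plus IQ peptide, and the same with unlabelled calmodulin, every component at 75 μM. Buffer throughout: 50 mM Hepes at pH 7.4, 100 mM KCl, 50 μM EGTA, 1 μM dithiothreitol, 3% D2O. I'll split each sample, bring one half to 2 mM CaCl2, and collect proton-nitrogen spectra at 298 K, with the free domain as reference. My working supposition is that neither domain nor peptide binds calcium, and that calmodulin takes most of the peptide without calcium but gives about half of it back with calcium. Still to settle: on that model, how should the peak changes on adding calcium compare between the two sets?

If I follow a labelled domain through this experiment, it spends its time binding and releasing peptide, and its amides report how often it is occupied. Without calmodulin, it has the peptide to itself. With calmodulin, it is mostly left empty. When calcium arrives, calmodulin loads quickly and the peptide should redistribute, probably well before I have finished transferring, equilibrating and shimming.

Would the domain feel anything else at that moment? Calcium binding to 50 μM EGTA releases roughly 100 μM protons, but 50 mM Hepes holds the pH change below about 0.01. Ionic strength rises by about 6 mM on a background above 100 mM. Either might nudge a sensitive peak, but neither should resemble gaining a peptide, and both sets experience them. Even after EGTA and calmodulin take their share, about 1.65 mM calcium remains free.

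I also wonder about the wait, since 1 μM dithiothreitol gives an exposed cysteine essentially no protection. To mislead me, though, a substantial fraction of the domain would have to oxidise differently between matched halves. That seems unlikely for fresh samples measured over hours at 298 K, so I expect the domain to remain in the state I intend.

On my model, then, calcium should cause essentially no peak changes without calmodulin, and clear changes with it. In the calmodulin set, peptide-sensitive peaks should start near the free-domain reference and move towards their positions in the domain-plus-peptide set, covering very roughly half the distance if the domain captures most of the released peptide. That assumes fast exchange; slow exchange would instead transfer intensity from free to bound peaks, and intermediate exchange would broaden them. The calcium response should therefore be much larger with calmodulin, even though the labelled domain never binds calcium itself.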